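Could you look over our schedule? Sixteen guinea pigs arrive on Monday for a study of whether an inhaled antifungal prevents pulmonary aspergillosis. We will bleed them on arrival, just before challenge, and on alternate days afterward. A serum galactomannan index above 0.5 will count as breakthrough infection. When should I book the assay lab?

Most people book one final run, but an animal positive before challenge would then look like a breakthrough and be discovered too late to replace. Subtracting baseline is unreliable because high background masks change.

Book two earlier runs, during acclimatization and within a day before challenge. Check your cutoff against these uninfected sera, confirm positives with fresh blood, and replace persistent ones. Randomize only after reading both runs. Batch everything later.

Persistent background occurs in rabbits, on limited evidence. Your first run will show whether your guinea pigs need many reserves.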